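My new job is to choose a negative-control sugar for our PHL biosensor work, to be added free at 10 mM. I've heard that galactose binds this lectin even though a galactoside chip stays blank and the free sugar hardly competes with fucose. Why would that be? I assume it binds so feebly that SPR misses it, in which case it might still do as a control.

My assumption is wrong, since free galactose and fucose both bind PHL with a Kd around a millimolar. The reason is known. Galactose has its own pockets, so it barely displaces fucose, and they bury its anomeric oxygen, so a tether there prevents entry. Occupancy is [sugar]/(Kd + [sugar]), which means 10 mM would fill about 90% of those pockets.

Galactose is out. I'll measure other candidates in solution by isothermal titration calorimetry, alongside fucose, and accept one only if its occupancy at 10 mM is negligible.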